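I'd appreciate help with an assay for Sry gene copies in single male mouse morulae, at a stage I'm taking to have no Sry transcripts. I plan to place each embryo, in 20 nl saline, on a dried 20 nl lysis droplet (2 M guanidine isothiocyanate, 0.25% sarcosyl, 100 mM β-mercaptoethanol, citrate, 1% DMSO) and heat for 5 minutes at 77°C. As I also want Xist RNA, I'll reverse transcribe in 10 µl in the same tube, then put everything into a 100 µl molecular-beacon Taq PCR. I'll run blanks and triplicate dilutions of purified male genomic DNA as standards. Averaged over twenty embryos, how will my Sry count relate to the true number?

Let's start with the guanidine, since it never leaves the tube. The embryo's 20 nl redissolves the droplet to about 2 M, which, with detergent and heat, should lyse the cells and strip protein from the DNA. Diluting to 10 µl gives 4 mM, and the PCR contains 0.4 mM. We would need roughly tens of millimolar to trouble Taq, so we have a wide margin. Sarcosyl ends up at a negligible 0.00005%.

Next we ask whether embryos and standards count alike. Nothing is extracted or split, so there is little opportunity to lose DNA. The reverse transcription mix makes up a tenth of the PCR, which is normally tolerated, and we can match it by putting the standards through the same steps.

Sry has no intron, so any cDNA would also count. On your premise there is none, and a few embryos run without reverse transcriptase would check that.

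We should therefore expect the twenty-embryo mean to be close to the true Sry copy number, with individual embryos scattering more. Taking about 6 pg of male DNA as one copy, we should find between one and two copies per cell, because many cells have replicated their Y. A 16-cell morula would give roughly 20 to 30.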